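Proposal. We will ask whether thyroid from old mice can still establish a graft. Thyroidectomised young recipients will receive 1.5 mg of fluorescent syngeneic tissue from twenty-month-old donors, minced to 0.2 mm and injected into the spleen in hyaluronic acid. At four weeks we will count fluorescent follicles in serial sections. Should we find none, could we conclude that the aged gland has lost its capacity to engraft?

Review. Regrowth of a neck remnant often confuses such experiments, but it cannot produce fluorescent donor follicles in the spleen.

The difficulty is that failure would be attributed to the source of a material that has also been finely divided. Cutting spoils a surface layer, and the untouched core shrinks much faster than the piece does. For width d and injury depth t, the intact fraction is about (1 − 2t/d)³. Assuming a depth of 0.05 mm, that is 13% at 0.2 mm and 63% at 0.7 mm.

Here the layer contains follicles and their capillaries. Although the explanation is untested, their loss probably outweighs any gain in oxygenation, because splenic grafts regain blood flow in about two days. Thyroid minced to 0.2 mm can disappear by four weeks without age being involved. The authors could therefore blame ageing for something their scissors did.

Overmincing appears to be a greater danger here than a hypoxic centre, so I recommend 0.7 mm pieces, about the most this thin organ holds safely. Keep the dose at 1.5 mg and use a 20G needle, through which they deform despite its narrower bore. The evidence on size is thin and inconsistent across laboratories, so verify it with young donor tissue at 0.2 and 0.7 mm, matched for mass. Interpret missing old grafts only if young grafts of the same size survive alongside them.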